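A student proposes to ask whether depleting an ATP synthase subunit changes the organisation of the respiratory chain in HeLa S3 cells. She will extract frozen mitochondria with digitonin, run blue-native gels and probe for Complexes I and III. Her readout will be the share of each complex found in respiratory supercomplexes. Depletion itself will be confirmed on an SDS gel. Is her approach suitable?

Question 1. Identify the bands on which the conclusion rests. Does the gel suit them?

Answer. They are respiratory supercomplexes and the individual Complexes I and III. Blue-native PAGE of digitonin extracts is well suited to resolving these, so her choice is sound.

Question 2. When would an experiment involving ATP synthase need a second kind of native gel, and does hers?

Answer. It would need one if free F1 were the evidence for defective assembly. Some dodecyl maltoside extracts of frozen mammalian material show that band on blue-native gels, and the method may have released it. One then runs the same extract by clear-native PAGE too and compares ATP5A blots. Here ATP synthase is only the depletion target, and F1 enters none of her calculations.

Question 3. How should she proceed?

Answer. She should match the digitonin-to-protein ratio and loading across samples, then divide supercomplex signal by total signal for each antibody. She should go ahead with blue-native PAGE.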